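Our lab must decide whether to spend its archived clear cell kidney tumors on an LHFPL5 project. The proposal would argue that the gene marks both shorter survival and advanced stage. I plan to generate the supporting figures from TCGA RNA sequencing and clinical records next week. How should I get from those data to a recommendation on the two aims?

Two standard TCGA quantifications rank the same patients quite differently for LHFPL5, which is weakly expressed. In this cancer, its adverse survival association holds with both, but its stage association does not. One download could therefore mislead you about your second aim.

Before examining outcomes, record whether GDC STAR or legacy RSEM is primary. Fetch both from Xena, where they are already logged. Match primary tumors by patient, retaining those with both measurements and complete clinical information. Calculate the Spearman correlation and the fraction who move across the median.

Within that set, subtract each source's mean and divide by its standard deviation. Fit Cox models with identical covariates and strata, and run the same stage analysis on each source too. Put both hazard ratios per standard deviation, their 95% intervals and the agreement figures in the proposal.

This comparison is serviceable, though not proven best, and it cannot tell you which pipeline is more accurate. If your survival conclusions match, use the archive to attempt independent replication, and list stage as an exploratory, source-sensitive aim.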